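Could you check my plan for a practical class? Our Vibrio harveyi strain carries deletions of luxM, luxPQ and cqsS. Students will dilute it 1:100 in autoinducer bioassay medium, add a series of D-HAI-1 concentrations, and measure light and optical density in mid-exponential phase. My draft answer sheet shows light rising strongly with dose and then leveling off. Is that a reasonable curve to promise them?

Predicting dark wells here would be a mistake. HAI-1 alone can give very little early light when the AI-2 and CAI-1 receptors sit empty and keep phosphorylating the shared relay. Your luxPQ and cqsS deletions remove both receptors, so the HAI-1 receptor, LuxN, controls the response without their opposition.

Keep your curve. Divide blank-corrected light by optical density, plot it against dose, and fit the usual saturating response, with vehicle wells as the baseline. Reported responses vary between laboratories, so run one plate before class to check the range.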